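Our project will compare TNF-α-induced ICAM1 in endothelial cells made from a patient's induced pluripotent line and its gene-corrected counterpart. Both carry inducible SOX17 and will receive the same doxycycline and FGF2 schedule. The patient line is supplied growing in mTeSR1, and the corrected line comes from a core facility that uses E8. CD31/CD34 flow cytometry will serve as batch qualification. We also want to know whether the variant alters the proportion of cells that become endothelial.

The two lines arrive in different maintenance media, so genotype is confounded with culture history. Growth in albumin-free E8 before SOX17/FGF2 programming can raise purity by tens of percentage points. Matching the induction alone could therefore make the patient line appear defective, and its unconverted cells could distort the ICAM1 comparison.

We will first carry both lines through at least three passages in E8 and bank them. This number is a practical choice, as the required minimum is unknown. Both will then be induced together and stained for CD31, CD34 and VE-cadherin on matched days between 5 and 8. We will not compensate for poor conversion with extra FGF2, whose effect saturates at about 25 ng/mL.

The genotype comparison will use only E8-adapted cultures, with independent differentiations as replicates and ICAM1 measured within CD31-positive cells.

The medium effect has little support beyond one embryonic line, and induced lines can convert well without it. We will check it by also inducing patient cells left in mTeSR1. A deficit that disappears after adaptation will not be reported as a general effect of the variant.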